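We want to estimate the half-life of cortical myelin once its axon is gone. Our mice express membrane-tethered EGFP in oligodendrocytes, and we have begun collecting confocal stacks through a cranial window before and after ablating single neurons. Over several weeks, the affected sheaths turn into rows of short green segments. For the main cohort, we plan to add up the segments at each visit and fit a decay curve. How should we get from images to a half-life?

Begin with how a sheath becomes a measured length. After axon loss, it can consist of bright pieces of total length B, joined by thin, dim membrane of total length D. Its true length is L = B + D.

A microscope detects some fraction f of the dim length, giving M = B + fD. The shortfall is therefore (1 − f)D. Dividing by baseline length L₀ does not cancel it, because D was essentially zero while the sheath was healthy.

Confocal imaging can miss these connections. When f is small, M/L₀ falls as membrane thins, even if L stays constant, so your half-life would probably be too short. Raise f by acquiring the whole series with two-photon excitation, which can detect the connections.

1. Excite at 920 nm, using a 20×, 1.0 NA water objective and 1.5 µm z-steps.
2. Pilot on sheaths that have already lost their axons. Fix power, averaging, and threshold so that the thin membrane exceeds background.
3. Trace baseline sheaths lying roughly parallel to the pia, and align later stacks using nearby structures.
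4. Work on projections of about eight slices, examining each apparent break in single slices with contrast raised.
5. Trace through bright and dim membrane alike. Deduct only shortened ends and signal-free gaps longer than about 1.5 µm, a working convention.
6. Plot 100 × current length / L₀ against time since axon loss, and find where the curve crosses 50%. If it never does, report that the halving time exceeds your follow-up.

The evidence for the confocal bias is qualitative, and f is unknown and may be below one even with two-photon imaging. Check by imaging degenerating and healthy sheaths both ways in one session. A confocal deficit restricted to the degenerating ones estimates your bias. Until then, treat the lengths you already have as likely lower bounds.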